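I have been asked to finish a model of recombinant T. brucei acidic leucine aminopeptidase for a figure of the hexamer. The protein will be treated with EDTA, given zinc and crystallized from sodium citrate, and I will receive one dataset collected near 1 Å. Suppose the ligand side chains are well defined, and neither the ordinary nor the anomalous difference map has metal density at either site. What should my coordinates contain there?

If those sites were occupied, I would want X-ray fluorescence before calling them zinc. This enzyme can hold what is most likely manganese even after EDTA, with only zinc added, and both metals give anomalous peaks near 1 Å.

But my case has no metal density, so I have no element to identify. Crystals grown in citrate can lack one or both ions, and adding zinc to a drop does not justify adding it to a model. I will leave both sites empty, note the citrate condition and refine as usual.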